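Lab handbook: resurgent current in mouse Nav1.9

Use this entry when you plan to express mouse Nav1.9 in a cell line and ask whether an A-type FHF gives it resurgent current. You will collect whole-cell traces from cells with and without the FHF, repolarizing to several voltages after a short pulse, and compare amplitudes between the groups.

1. Record one-second repolarizations in both groups. Human Nav1.9 in HEK293 cells develops slow current that can be mistaken for resurgence. Mouse channels may too, and FHFs might enlarge it.
2. If every trace settles at baseline and stays there, take the usual post-tail peak, since nothing sustained competes.
3. Otherwise, measure the early hump that controls lack, relative to peak transient current. Try starting at 4 ms to clear the tail, and stop before the slow rise.
4. Log the current after 990 ms separately. Subtracting it would understate the earlier hump, so keep both values.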